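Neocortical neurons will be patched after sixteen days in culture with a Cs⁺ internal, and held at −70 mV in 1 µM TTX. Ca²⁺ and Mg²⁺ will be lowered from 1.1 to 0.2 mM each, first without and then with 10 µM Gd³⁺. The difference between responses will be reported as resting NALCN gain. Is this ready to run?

The draft identifies its target solely by sensitivity to one agent. Such agents often catch related targets, whose contributions then go under the wrong name. The zinc chelator TPEN, for instance, also strips copper, making copper-dependent processes look zinc-dependent.

Here Gd³⁺ probably also catches a voltage-dependent outward current recruited by low divalents. This would cancel much of NALCN's signal at rest and make the gain look negligible. The current is unidentified, so Cs⁺ cannot be assumed to remove it. Revise before running:

1. In all four conditions, apply 50 ms steps from −100 to −50 mV without leak subtraction.
2. Calculate the difference at each voltage. Reversal well below 0 mV indicates contamination.
3. Check that difference divided by voltage levels off near −100 mV. If so, multiply the −100 mV difference by 0.7 to estimate NALCN at rest.
4. Label this approximate, and not a maximum. It assumes constant conductance, and the loss with hyperpolarization seen in cell lines would make it too low.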